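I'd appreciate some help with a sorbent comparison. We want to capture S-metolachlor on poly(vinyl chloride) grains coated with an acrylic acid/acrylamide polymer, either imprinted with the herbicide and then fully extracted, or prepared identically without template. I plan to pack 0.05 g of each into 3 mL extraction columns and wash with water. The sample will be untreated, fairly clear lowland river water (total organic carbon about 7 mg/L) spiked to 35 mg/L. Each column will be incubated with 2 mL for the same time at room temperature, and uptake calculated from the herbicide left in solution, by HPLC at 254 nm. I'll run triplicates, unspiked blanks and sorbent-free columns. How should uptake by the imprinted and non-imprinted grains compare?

Both sorbents will bind some S-metolachlor nonspecifically, but imprinting adds cavities that match its shape and functional groups. River organic matter could compete for binding, yet each column receives only about 14 µg of native organic carbon against 70 µg of herbicide. Much of that is humic material that fits the cavities poorly, and both sorbents see the same water, so it is unlikely to erase the difference. Your blanks and sorbent-free columns cover background absorbance at 254 nm and losses to the hardware.

The imprinted grains should therefore take up more S-metolachlor than the non-imprinted grains, leaving less in solution, by a margin your triplicates will establish.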